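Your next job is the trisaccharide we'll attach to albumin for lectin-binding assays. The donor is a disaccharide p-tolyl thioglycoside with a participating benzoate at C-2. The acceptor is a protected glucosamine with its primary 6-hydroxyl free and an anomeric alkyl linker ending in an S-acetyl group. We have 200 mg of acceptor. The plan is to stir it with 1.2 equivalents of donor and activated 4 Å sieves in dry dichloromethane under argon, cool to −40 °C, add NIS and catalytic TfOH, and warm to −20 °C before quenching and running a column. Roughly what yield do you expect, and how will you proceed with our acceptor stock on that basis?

We start with a favorable coupling. A primary 6-hydroxyl is a good nucleophile, the C-2 benzoate should give the 1,2-trans linkage, and dry solvent with sieves limits hydrolysis. Orthoester formation is possible, but TfOH and warming usually rearrange it to the glycoside. On those features alone, we might expect 70 to 85%.

That estimate assumes that the promoter reacts only with the donor's sulfur, and our acceptor carries sulfur too. A thioester is much less nucleophilic than a thioether, so the linker may survive. However, our donor is an aryl thioglycoside deactivated by its benzoate, and it may react slowly at −40 °C. Meanwhile, the thioacetate sits exposed on a flexible chain, in similar concentration, with iodonium available throughout the warm-up. Iodination at that sulfur would turn it into an acylating agent. The free 6-hydroxyl could take the acetyl group, leaving a sulfenyl iodide that goes on to form disulfides, including a mixed one with the donor's tolylthio group.

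That pathway would consume promoter, cap the acceptor and alter the handle we need for albumin. Any excess NIS could also attack the linker after a successful coupling. A disulfide might be rescued by reduction, but further oxidation would be much harder to undo, and we could not count on recovering unchanged acceptor from a failed run.

We cannot settle the competition from the structures alone. Our yield could be around 70% if donor activation wins cleanly, or below 20% if the linker competes, and both figures are judgments. The risk to the thioacetate is credible enough that we should not commit all 200 mg. We will run about 10 mg under the planned conditions and check by mass spectrometry and NMR for trisaccharide with its S-acetyl intact. If it forms cleanly, we will scale up. If the linker is damaged, we will convert the donor to a trichloroacetimidate and couple with catalytic TMSOTf, avoiding the oxidant.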